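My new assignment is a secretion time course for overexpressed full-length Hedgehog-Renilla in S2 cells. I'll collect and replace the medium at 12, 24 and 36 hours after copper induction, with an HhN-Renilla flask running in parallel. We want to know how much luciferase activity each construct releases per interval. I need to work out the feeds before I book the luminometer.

First, I must put cholesterol concentrate into the induction medium and every refill. Left unsupplemented, these cells lack the cholesterol to process all that full-length fusion, and I'd collect less mature Hh. Supplementing lifts its cleavage and secretion together. Refilling with plain medium would withdraw that supply partway through my curve.

The HhN flask won't secrete any extra, but it gets the same feeds so that the curves are comparable. I'll mix enough medium for all three intervals, with copper and 4 µL of 250× concentrate per mL, and use it for both flasks.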